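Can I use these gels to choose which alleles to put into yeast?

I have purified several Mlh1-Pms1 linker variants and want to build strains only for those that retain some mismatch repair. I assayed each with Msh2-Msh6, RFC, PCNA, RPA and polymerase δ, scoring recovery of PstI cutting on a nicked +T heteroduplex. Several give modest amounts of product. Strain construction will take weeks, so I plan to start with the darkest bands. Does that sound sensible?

Accepted answer: Darker bands might just mean more nicking. An Mlh1-Pms1 nick near the extra T, plus PstI's own nick on the insertion-free strand, fragments DNA that was never repaired. Rerun every variant with and without polymerase, holding everything else constant, including Msh2-Msh6. Rank them by the difference in percent cleaved.

Before building strains, confirm that this difference collapses with Msh2-Msh6(F337A), which is defective in mispair binding but still curbs strand displacement. Avoid subtracting an Msh2-Msh6 dropout, because extra displacement by polymerase δ there could make useful alleles look dead.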